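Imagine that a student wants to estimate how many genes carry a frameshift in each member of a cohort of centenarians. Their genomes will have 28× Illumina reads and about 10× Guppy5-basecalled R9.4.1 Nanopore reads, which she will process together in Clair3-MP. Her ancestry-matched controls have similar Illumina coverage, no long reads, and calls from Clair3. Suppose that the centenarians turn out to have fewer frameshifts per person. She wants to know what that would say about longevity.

**1. Would the difference show that centenarians carry fewer damaged genes?**

It would not, because the groups were called by pipelines of unequal accuracy. It is natural to assume that the group with more data has the better calls. However, in human genomes with close to 30× Illumina and only 10× R9.4.1 Nanopore, Clair3-MP has about three times the overall error of Clair3 using Illumina alone, despite being trained on that mix. Indels are its persistent weakness, and frameshift counts rest on indels. Missed or false calls could therefore shift the count without any biological difference.

**2. How can she find out which pipeline to trust?**

She should test both against known genotypes, particularly as this comparison comes out differently in different labs. First, she picks a truth sample that was left out of training and sequenced with her chemistry. She downsamples one chromosome to 28× Illumina and 10× Nanopore. Next, she calls each platform with the best caller she has for it, and calls the two jointly. She then scores SNPs and indels separately, over the whole chromosome and in coding regions.

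For each category, she computes (1 − joint F1)/(1 − best single-platform F1), where F1 is the harmonic mean of precision and recall. A value above one means that joint calling is worse, and a value below one means that it is better. A value near one calls for another subsample. Coding indels matter most here, so a gain in SNPs would not justify joint calling.

**3. Which calls should go into the longevity analysis?**

She should call the centenarians again with Clair3 on their Illumina reads, using the same settings as for the controls. That avoids the joint pipeline's overall loss and puts both groups on the same footing. Joint calls would be worth adopting only with a coding-indel ratio below one and comparable data for the controls. With the data she has, she should count frameshifts from Illumina-only calls in both groups.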